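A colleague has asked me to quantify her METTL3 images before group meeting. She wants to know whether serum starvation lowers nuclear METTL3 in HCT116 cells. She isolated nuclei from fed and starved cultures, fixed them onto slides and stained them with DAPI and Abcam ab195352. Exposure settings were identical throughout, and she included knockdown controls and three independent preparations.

I remember that this antibody largely misses cytoplasmic METTL3 in immunofluorescence. That would matter for a nuclear-to-cytoplasmic ratio or a claim about export, for which I would want Proteintech 15073-1-AP. These slides contain isolated nuclei, however, and her question concerns only the pool that ab195352 stains well.

I can use the images as they are. I will segment on DAPI, subtract background from each nuclear mean, check that knockdown removes the signal and compare conditions using preparations as replicates. I will report the outcome as nuclear METTL3 intensity.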